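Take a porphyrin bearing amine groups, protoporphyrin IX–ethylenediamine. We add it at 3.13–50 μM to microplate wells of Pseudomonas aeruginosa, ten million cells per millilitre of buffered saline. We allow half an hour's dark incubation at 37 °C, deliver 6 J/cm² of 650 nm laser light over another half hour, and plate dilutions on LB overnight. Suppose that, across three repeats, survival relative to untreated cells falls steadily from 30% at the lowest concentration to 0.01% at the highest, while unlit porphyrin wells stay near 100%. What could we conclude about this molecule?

The light could conceivably kill by itself, since no light-only well is described. However, 6 J/cm² over 1,800 seconds is only 3.3 mW/cm², too weak at 650 nm for appreciable heating or direct killing. Every illuminated well also receives the same dose, so light alone cannot explain a 3,000-fold fall in survival across concentrations.

Oxygen could run out, but the buffer holds roughly 200 μM and is replenished from the surface. The bacteria supply only a few micrograms of dry matter per millilitre, representing roughly micromolar amounts of readily oxidised targets. Most singlet oxygen simply relaxes back to oxygen, and the steadily increasing kill shows no ceiling.

The lowest count could approach the detection limit, but 0.01% survival leaves 1,000 CFU/mL, or about 100 colonies from 100 μL of undiluted sample, which is measurable.

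The molecule is therefore an effective, concentration-dependent photosensitiser against this P. aeruginosa strain suspended in saline, with little or no dark killing up to 50 μM over the exposure tested. At 6 J/cm², it reduces viable counts by about 0.5 log at 3.13 μM and 4 logs at 50 μM.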